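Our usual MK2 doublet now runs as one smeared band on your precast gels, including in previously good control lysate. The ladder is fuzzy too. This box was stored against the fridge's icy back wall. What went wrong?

The gels most likely froze against that back wall. Ice crystals permanently damage the gel matrix, and a fuzzy ladder and control point away from your samples. Replace the box and store the new one at 2 to 8 °C, clear of the wall.

To confirm, run ladder and control lysate on a suspect gel and a properly stored one in the same tank with fresh buffer. A prestained ladder will tell you before transfer. If both are fuzzy, check that the buffer matches the gel chemistry and is correctly diluted, then lower the voltage to limit heating.

While you wait for replacements, a hand-cast 10% gel should resolve the MK2 doublet at roughly 45 to 50 kDa. Run it until the 25 kDa marker nears the bottom.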